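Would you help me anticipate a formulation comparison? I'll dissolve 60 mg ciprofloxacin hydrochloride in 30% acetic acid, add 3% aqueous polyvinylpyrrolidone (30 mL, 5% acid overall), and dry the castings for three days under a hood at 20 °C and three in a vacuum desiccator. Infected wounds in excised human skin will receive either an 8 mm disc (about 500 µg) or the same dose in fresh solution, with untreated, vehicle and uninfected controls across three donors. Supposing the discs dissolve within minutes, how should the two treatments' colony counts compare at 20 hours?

The comparison depends on whether the disc delivers the same active drug as the solution. Chemical alteration during casting is one possibility, but ciprofloxacin's quinolone core is robust in weak acid at room temperature. Acetic acid mainly keeps the piperazine protonated, which also disfavours acetylation, and association with polyvinylpyrrolidone is reversible. Light can cause some degradation, so the castings are best shaded. However, 500 µg in roughly 10 to 100 µL of wound fluid is nominally 5 to 50 mg/mL, thousands of times the inhibitory concentration for a susceptible strain. Even allowing for precipitation near neutral pH and diffusion into tissue, most of the drug would have to be destroyed to change the outcome, and that is very unlikely.

Residual acetic acid could favour the disc, since the polymer may retain some despite drying and the acid is itself antibacterial. A disc weighs roughly 8 mg, so a residue of several percent would supply a few hundred micrograms. That could briefly acidify the wound, but tissue buffering and the large antibiotic excess should leave little additional effect at 20 hours. A drug-free disc cast in the same way would reveal it.

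Drug carried into the tissue homogenate could also suppress growth on the plates. At this dose, that could exaggerate killing, so the tissue should be rinsed and recovery checked with a spiked homogenate. It should affect both treatments similarly.

A disc that dissolves within minutes effectively becomes the solution for almost the whole exposure. The two treatments should therefore give similar colony counts, both probably several logs below the untreated and vehicle controls if the organism is susceptible. Established biofilm may leave survivors in both, while an early infection may put both at the detection limit. No sustained-release advantage is expected from the disc.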